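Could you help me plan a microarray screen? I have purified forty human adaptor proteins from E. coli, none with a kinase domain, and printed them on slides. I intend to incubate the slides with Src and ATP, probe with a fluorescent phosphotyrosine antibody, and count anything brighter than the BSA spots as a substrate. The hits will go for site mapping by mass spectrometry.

Your proteins came from E. coli, which can phosphorylate serine, threonine and tyrosine even on proteins lacking kinase domains. BSA spots cannot reveal that background. How often it occurs is uncertain, so probe untreated and no-kinase slides from the same print run. Divide each unsaturated signal by the protein in that spot, then subtract its no-kinase value. Accept only reproducible increases requiring ATP and active Src. Phosphatase pretreatment may leave phosphate behind, so it cannot replace this baseline. Map each hit alongside its untreated preparation, crediting Src only with sites that appear or increase.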